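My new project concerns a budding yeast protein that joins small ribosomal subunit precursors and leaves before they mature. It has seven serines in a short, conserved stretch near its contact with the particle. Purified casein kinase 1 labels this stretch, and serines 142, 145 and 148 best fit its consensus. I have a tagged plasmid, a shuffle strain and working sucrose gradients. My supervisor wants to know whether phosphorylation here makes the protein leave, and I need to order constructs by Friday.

I should order the 142/145/148 alanine triple together with the seven-alanine mutant and test them side by side. Starting with all seven alone is tempting, but this stretch may help grip the particle. With too many substitutions, the protein could drop off unphosphorylated and look normal, whereas the triple might lose the signal and stay stuck.

The same order will include overlapping pairs within the triple, the triple plus one neighbour, the other four serines alone, and glutamates at the three core positions.

I will compare growth and gradients with wild type, then pursue whichever mutant is most strongly retained. It should also stall rRNA processing. Glutamates should ease the defect, though mimics sometimes fail.

If the seven-alanine protein takes up less phosphate in vitro than the triple yet supports better growth, I will suspect bypass and check whether it elutes at lower salt. That check matters because the evidence for such masking is thin, and looser binding is only an inference. The complete mutant stays in because my sites could be redundant.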